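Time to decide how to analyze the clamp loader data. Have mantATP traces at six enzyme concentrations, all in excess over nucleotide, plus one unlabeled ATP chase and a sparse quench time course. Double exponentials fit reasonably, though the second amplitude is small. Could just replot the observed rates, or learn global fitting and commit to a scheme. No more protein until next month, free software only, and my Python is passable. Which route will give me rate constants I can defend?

Go with global fitting, using the replots for starting values and as a check. A small second amplitude gives poorly determined exponential rates, and those rates generally combine several rate constants. A global fit also uses the amplitudes, chase and quench.

Spend the first day plotting both rates and amplitudes against enzyme concentration. A linear fast rate gives an approximate association constant, and its intercept can be compared with the chase, remembering that both may include hydrolysis. Check that the slow phase exceeds any drift in your blanks. If it is a rise that grows relative to the fast phase as enzyme increases, dimming from mantADP release may be canceling part of it.

Then use COPASI, which is free and needs no coding, or SciPy's solve_ivp with lmfit, which I would choose for easier handling of offsets. Start with reversible binding, cleavage and reversible product release. Share rate constants across experiments, fit their logarithms, and give bound mantATP and mantADP separate brightnesses, since product formation can masquerade as an isomerization. Simulate the chase with its actual preincubation, and weight each dataset by its noise, binning the traces logarithmically so that they do not swamp the quench. Share the cleavage constant only if the quench also used mantATP.

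What makes the constants defensible is showing that the data constrain them. Fit from a few dozen starting guesses, inspect residuals, calculate profile likelihood intervals, and confirm that you can recover known values from simulated noisy data. Add an isomerization only if the simpler scheme fails systematically, but call the cleavage constant apparent, since it may belong to a slower step just before cleavage. Because clamp loaders have several ATP sites, state how you counted them, and note that excess enzyme mainly probes singly occupied complexes.

Expect firm binding constants and perhaps only bounds for later steps. If competing schemes fit equally well, report the replots as apparent constants and simulate which experiment would separate them. Next month's protein is probably best spent on a mantADP titration and chase, to see how much product stays bound at your enzyme concentrations, plus more quench points across the slow phase. If cleavage tracks that phase, try mantATPγS, since a phase that persists without hydrolysis supports an earlier isomerization.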